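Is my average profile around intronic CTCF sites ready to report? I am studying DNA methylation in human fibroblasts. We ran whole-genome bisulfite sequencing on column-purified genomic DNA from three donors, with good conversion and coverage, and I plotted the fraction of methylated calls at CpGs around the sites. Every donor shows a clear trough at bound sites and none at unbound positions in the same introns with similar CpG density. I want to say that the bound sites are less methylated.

Yes, that is the right reading. The well-known trouble with averages at CTCF sites arises when the signal is the number of reads recovered from fragmented chromatin, as in ChIP-seq. Accessible sites can supply more fragments than their neighbors, so coverage changes even without any change in the protein being measured. Those experiments need matched input at both bound and unbound positions.

Your libraries started from purified genomic DNA, so there was no step that selected readily solubilized chromatin. Your measurement is also a fraction of the calls at each CpG. Recovering more molecules from a position would improve its precision without, in itself, changing that fraction. You have no need for a chromatin input library.

Go ahead with the normal summary. Apply your coverage filter, exclude CpGs affected by sequence variants, and calculate methylated calls divided by total calls. Average within each site's window, then report the difference between bound and unbound positions for each donor. Describe it as an association, since the profile cannot tell you whether binding or low methylation came first.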